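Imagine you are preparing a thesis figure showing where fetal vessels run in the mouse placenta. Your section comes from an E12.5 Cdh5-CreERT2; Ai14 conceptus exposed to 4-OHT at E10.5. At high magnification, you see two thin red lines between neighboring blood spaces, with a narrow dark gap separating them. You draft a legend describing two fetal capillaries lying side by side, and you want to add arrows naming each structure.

One of those spaces may be the mother's. Besides fetal endothelium, this pulse labels sinusoidal giant cells and syncytiotrophoblast layer I, so maternal blood gets a red border too. Layer II stays unlabeled and could be your gap. Before adding arrows, take confocal images with MCT1 for layer I and MCT4 for layer II. MCT4 alone would miss the labeled trophoblast. Call a lumen fetal only when Endomucin lines it on the next section. Evidence for this arrangement is still sparse, so confirm it in several of your own placentas.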